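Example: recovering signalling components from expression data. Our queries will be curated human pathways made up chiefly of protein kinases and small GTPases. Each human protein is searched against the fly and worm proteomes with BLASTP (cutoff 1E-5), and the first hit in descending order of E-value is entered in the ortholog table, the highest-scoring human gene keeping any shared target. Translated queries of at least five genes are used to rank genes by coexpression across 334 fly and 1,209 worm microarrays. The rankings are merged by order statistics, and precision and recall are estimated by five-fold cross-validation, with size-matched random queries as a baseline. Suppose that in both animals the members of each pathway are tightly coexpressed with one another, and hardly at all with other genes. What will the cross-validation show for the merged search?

Your result depends on whether the translated queries contain the real fly and worm pathway members. A modest fraction of wrong orthologs would only dilute a strong signal, since the correct genes would still dominate the query. However, sorting by descending E-value puts the largest value first, so your rule selects the weakest hit that passes 1E-5.

That is harmless for a protein with one hit, but kinases and small GTPases typically match dozens to hundreds of relatives at this cutoff. Nearly every assignment will therefore be a distant family member, usually outside the pathway. Keeping the highest-scoring human gene for each shared target cannot restore the true ortholog. It will also discard genes that converge on the same marginal hit, pushing some queries below five members.

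Since pathway members hardly coexpress with other genes, these mistranslated queries will not retrieve the held-out members, and merging two uninformative rankings cannot repair that. Expect precision and recall near the random baseline, with fewer usable pathways, despite the tight coexpression in both animals. Sort by ascending E-value or descending bit score, preferably require reciprocal best hits, and check a few known pairs, such as human ERK2 with fly rolled and worm mpk-1, before rerunning.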